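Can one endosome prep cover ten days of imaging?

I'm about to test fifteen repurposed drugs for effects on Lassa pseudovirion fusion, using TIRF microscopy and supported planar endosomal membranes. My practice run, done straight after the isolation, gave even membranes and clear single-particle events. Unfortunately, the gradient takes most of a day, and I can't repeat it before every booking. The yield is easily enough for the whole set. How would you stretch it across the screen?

Most people would snap-freeze a tube per session and keep them at −80 °C, which risks ruining the lot. Having the right lipids and receptors is insufficient if the vesicles no longer spread properly. Membranes from thawed endosomes can lose their even appearance and stop supporting fusion, although virus sticks to them as well as ever.

Just leave your prep in the fridge at 4 °C and draw on it whenever you need a membrane. It should last up to fourteen days, retaining around three-quarters of its ability to support fusion. That number hasn't been widely confirmed, so watch your own batch.

Get a starting efficiency (fused/docked) right away. At every booking, look at membrane quality and remeasure efficiency with solvent alone. Score each drug as 1 − (drug efficiency / solvent efficiency from that booking), or ordinary aging will hand you weak false hits near the end.

If the solvent value sinks to three-quarters of where it began, image a third more particles. If it sinks far lower, run another gradient.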